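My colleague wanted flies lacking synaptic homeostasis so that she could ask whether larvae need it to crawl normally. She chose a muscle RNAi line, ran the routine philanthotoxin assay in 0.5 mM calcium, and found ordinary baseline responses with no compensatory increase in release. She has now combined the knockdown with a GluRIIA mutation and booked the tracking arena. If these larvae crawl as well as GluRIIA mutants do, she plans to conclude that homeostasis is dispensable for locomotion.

The weak point is that a crawling larva's synapses work at around 1.5 mM calcium. Her line might compensate perfectly well there, despite failing completely in the dish. Normal crawling would then say nothing about life without homeostasis. Restricting RNAi to muscle and seeing ordinary baseline responses offer no protection against this.

I would postpone tracking until she has repeated all four groups, control and knockdown with and without toxin, at 1.5 mM. She should leave magnesium alone and use two-electrode voltage clamp to measure the larger responses faithfully. Mean evoked current divided by mean miniature current gives quantal content, which doubles when halved miniatures are fully offset. Untreated release also matters, since a deficit could itself affect crawling.

She should then record her GluRIIA combination and matched controls at both concentrations. Induction has already had its chance in the living animal, so compensation seen only at 1.5 mM points to calcium-sensitive expression. In that case she needs another line. If it fails at both while controls compensate, the tracking can go ahead.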